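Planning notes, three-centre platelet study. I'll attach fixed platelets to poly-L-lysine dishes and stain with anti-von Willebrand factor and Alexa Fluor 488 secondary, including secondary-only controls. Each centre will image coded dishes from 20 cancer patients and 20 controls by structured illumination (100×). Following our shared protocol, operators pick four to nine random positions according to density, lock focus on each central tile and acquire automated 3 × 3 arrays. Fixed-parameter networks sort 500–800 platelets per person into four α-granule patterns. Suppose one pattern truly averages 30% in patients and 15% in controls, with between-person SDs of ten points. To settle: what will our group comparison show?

The comparison should clearly show the pattern to be about 15 percentage points more common in patients. With 20 people per group and SDs of ten points, the standard error of the difference is about 3.2 points, giving a 95% interval of roughly 9 to 21 and power above 99% at a single centre. Counting 500–800 platelets adds only one to two points of sampling error per person, which barely widens that.

Could operators choosing fields or focus differently distort the gap? Their habits would have to fall unevenly on patients and controls, or blur images so badly that the patterns merged. Here the dishes are coded and every centre images both groups, so a local offset cancels in the difference. Random positions and automated arrays leave little room to favour particular platelets, and locked focus and fixed classifiers limit the remaining variation. Even three extra points of operator scatter would only raise the SD to about 10.4.

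We will proceed as planned, comparing per-person percentages with centre included in the model.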